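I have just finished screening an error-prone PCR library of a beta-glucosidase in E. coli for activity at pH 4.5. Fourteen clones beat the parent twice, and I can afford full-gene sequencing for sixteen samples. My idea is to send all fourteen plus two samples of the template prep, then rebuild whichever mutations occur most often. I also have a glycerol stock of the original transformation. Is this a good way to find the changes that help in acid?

Send your best twelve winners and four random colonies from that glycerol stock, plated with only the plasmid's antibiotic. Drop the template samples. A variant too rare for Sanger sequencing to see can take over during library construction, so your most frequent mutation could be neutral, even in otherwise different winners. The random colonies show what was common before you screened.

When the reads arrive, score all changes and collapse identical winners. A silent change that always accompanies a substitution hints at common descent. Mark anything present in both sets as likely background. A neutral change at frequency f reaches all k winners with probability f^k, which exceeds one half for twelve winners at 95%.

Four controls only reliably expose abundant variants, so read more before reporting that anything was enriched.

Shortlist the remaining substitutions, particularly those that cluster or share chemistry. Rebuild each one, and any shared substitution, separately in a verified parent from a single colony. Assay them against that parent at pH 4.5 using fresh transformants, and pair any that disappoint with the shared change before discarding them.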